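An insect physiologist would naturally assume that a calcium dye that works in one species will work in the next. But put several of the usual dyes into cultured locust neurons, and the cells pump them out or pack them away. Little remains in the cytosol, where you wanted to measure.

An immunologist might similarly expect a plentiful channel to be a working channel. Yet macrophages full of CALHM6 release no detectable ATP through it under a treatment that opens its relative. It probably remains within the cell until activation calls it to the surface.

These are different processes with one consequence: you read misplacement as lack of function.

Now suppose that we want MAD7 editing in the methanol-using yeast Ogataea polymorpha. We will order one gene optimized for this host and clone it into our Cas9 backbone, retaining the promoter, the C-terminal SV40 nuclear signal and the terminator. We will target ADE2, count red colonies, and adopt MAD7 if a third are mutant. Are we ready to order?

Ask yourselves what tells us that the enzyme will reach its substrate. We have only a signal that worked on another protein. The dye needs the cytosol, the channel needs the surface, and MAD7 needs the nucleus. If it lingers outside, our plates stay white and we discard a useful tool.

That analogy cannot choose a signal for us. We need a particular fact from Komagataella phaffii, where human-codon MAD7 edits more than ten times better on average with the host's Set7 signal than with SV40, though whether more gets in or a toxic excess is avoided remains untested. Nor could you have deduced that host codon optimization there can extinguish editing and thin out the transformants. The reason is unknown.

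Ogataea may rank things differently, so enlarge the order. Add a couple of human-codon genes, and give every gene each signal in turn, as one C-terminal copy. Use a common guide, record yields, and score 40–70 random colonies apiece. Then try the best pairing at other loci before ruling on MAD7.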